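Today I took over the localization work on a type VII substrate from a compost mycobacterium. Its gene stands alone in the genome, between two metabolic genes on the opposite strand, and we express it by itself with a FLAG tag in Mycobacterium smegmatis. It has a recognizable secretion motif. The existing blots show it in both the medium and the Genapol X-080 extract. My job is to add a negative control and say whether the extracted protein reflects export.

Most people would begin by changing the motif tyrosine to alanine, and I see good reason to do that here. I remember that such a mutant can vanish from the medium yet remain detergent-extractable. That warning rests on limited evidence from a substrate encoded behind its own esx pair, where deleting the pair makes the better first control. My gene has no such neighbors, in its source genome or on the plasmid. There is no pair to remove, and motif mutations do keep some substrates off the surface.

So I will order the mutagenesis primers and leave the promoter and tag alone. I will grow parent and mutant together and load matched amounts of whole cells, medium, extract and extracted pellet. Besides FLAG, I will probe our usual lysis marker and an endogenous surface protein.

As with any surface control, I will judge it by the extract as well as the medium. If both are blank and the cells clearly contain the mutant protein, I will use it and move on to staining intact bacteria.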